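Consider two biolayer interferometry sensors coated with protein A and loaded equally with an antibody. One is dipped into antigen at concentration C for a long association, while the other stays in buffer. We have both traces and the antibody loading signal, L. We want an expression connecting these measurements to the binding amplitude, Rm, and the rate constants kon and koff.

Ordinarily we subtract the buffer trace and fit αRm, where α = 1 − exp(−(kon·C + koff)t). This assumes that free and occupied antibodies leave equally fast, yet some leave protein A faster after binding antigen.

Let D(t) be the reference's decline and kloss the complex's release rate. Treating α as the approximate occupied fraction, binding adds αRm, departing complexes remove αL(1 − exp(−kloss·t)), and departing free antibodies remove (1 − α)D(t). Subtracting the reference adds D(t) back:

S(t) ≈ α[Rm − L(1 − exp(−kloss·t)) + D(t)].

The loss term survives even when D is zero. If L is five times Rm, losing a tenth of the antibody erases half the amplitude. Thus binding offset by shedding can produce a plateau beside a perfectly stable reference.

To expose this, record your highest concentration for up to two hours alongside buffer and unrelated-protein controls. If only antigen accelerates the raw decline, measure with covalently coupled antibody. Fits to this equation depend on starting values, so reserve them for comparisons, fixing koff from covalent measurements.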